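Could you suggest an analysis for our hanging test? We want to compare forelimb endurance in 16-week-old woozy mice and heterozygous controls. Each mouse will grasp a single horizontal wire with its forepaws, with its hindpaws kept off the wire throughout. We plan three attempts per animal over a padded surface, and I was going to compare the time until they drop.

Use time to fall, as you intended. Latency misses this line's impairment on an inverted grid, where mice move about on four paws and the difference appears in pauses and hindlimb releases. Your mice will have their hindpaws off the wire throughout, so there are no releases or climbing pauses to score.

Keep the wire, cutoff and rest intervals constant, and have the person timing work blind to genotype. Average the three attempts for each mouse, note any that reach the cutoff, and compare the genotypes on latency.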